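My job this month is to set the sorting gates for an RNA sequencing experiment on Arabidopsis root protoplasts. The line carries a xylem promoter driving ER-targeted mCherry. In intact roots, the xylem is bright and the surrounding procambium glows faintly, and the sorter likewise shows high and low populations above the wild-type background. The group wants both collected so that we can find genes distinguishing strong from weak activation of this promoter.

The whole comparison assumes that the low population makes its own reporter. Yet some product of an ER-mCherry construct can remain free and travel through plasmodesmata. Cells that received it before digestion could pass my low gate, and our gene list would then describe procambium versus xylem while claiming to describe promoter strength.

The sorter's total fluorescence cannot settle this, so I will return to intact roots. I will expose for the procambium and collect thin sections through its nuclei at high magnification. A dark nucleus ringed by a fluorescent network supports expression, unless the protein was inherited through division. Signal throughout the nucleus and cytoplasm, declining away from xylem that shows an ER pattern, points to movement.

If I find the latter, I will label those cells probable recipients, without ruling out weak transcription. There is no established cutoff or correction factor to rescue the gate. I will instead check the domain by RNA in situ hybridization and sort from an ER-targeted CFP line made with the same promoter.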